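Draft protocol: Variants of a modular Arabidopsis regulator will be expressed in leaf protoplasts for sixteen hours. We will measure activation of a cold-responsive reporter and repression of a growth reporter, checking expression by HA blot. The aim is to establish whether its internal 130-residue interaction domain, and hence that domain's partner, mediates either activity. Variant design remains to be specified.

Comments: The unit under test is long and has sequence on either side. Removing such a unit whole can disable bordering elements, making their work appear to be its own. Whether that happens in this plant protein needs checking: activation could vanish from an intact flank while expression and repression persist, falsely implicating the domain and its partner. Before naming either:

1. Truncate one isoform from both ends, and test whether fragments lacking the domain work alone.
2. Delete consecutive blocks of 10 to 25 residues throughout the domain and both flanks.
3. Assign an activity to a flank if only deletions there abolish it and a fragment containing it suffices.
4. Substitute same-length scrambled sequence for each required block. Read the two reporters separately, and record a probable spacer for whichever activity survives.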